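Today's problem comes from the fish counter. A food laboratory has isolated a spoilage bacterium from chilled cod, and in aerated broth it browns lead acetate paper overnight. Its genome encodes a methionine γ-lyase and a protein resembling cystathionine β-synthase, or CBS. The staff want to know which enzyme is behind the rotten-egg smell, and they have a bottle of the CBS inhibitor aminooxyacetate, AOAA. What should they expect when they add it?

Most of us would say that the paper gets paler if CBS contributes and stays the same otherwise. That forgets that cells also consume sulfide, and the paper sees only what is left over.

So look up the reaction assigned to that protein. In bacteria it is often CysK, which makes cysteine from O-acetylserine and sulfide. Think of the lyase as a tap and CysK as a drain. AOAA attacks pyridoxal phosphate, and the drain needs that cofactor. Plug the drain with the tap running, and you get darker paper. Don't assume that rich broth has closed the drain already.

I would run cultures with and without 50 μM AOAA, stop while the control is still light brown, and confirm with methylene blue, corrected for cell density. Then I would titrate, because higher doses may shut the tap too.

Now, this rise is known from just one species, *Shewanella oneidensis*, and the mechanism is inferred. A true CBS could give a fall. For the cod isolate, delete cysK and then restore it. A rise that disappears on complementation identifies your drain.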